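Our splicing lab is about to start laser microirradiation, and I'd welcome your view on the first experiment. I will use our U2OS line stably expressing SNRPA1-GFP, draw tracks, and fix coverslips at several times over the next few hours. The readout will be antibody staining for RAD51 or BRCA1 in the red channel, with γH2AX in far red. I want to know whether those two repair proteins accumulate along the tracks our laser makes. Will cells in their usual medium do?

Yes, their usual medium is right for this. Untreated cells mislead when the question is whether the SNRPA1-GFP in such a line can be recruited, because it makes little or no stripe unless transcription or splicing is inhibited or it is expressed transiently. You are scoring RAD51 and BRCA1 by antibody, and both form stripes in fixed U2OS cells without any inhibitor. Adding one would only complicate the experiment, particularly as long exposure to DRB lowers RAD51.

Irradiate every coverslip with the same settings, mark the fields so that you can find them again, and keep one coverslip unirradiated. Fix at your planned times, stain the samples together and image them at matching exposures. Use γH2AX to outline each track. After background subtraction, compare the red signal within that outline with the signal in an undamaged part of the same nucleus.

Go ahead with untreated cells, and score a track as positive when its RAD51 or BRCA1 enrichment exceeds the variation among undamaged regions.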